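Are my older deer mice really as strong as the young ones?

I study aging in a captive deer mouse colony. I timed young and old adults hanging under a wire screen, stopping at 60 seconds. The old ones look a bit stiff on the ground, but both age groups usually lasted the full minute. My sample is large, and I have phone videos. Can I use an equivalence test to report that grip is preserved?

That would only establish similar screen times. An animal with much less strength may last the minute by parking itself, hooking its back feet through the wire and bracing with a wrapped tail. Your cutoff hides differences too. For now, say that hang time did not differ and strength remains an open question.

Go through the videos for time spent moving, foot hooking and tail wrapping. Then, since most animals reach your limit, take away the extra holds. The laboratory mouse setup is one metal rod, 3 mm by about 90 cm, between posts some 60 cm above a cushion. Give three trials capped at 60 seconds. Time the falls, and note who swings the hindquarters up and travels and who just dangles. Score reaching a post as success. Compare ages within each trial using Welch's test, or censor successes if you get many.

The evidence comes from a single laboratory mouse line, so check that your species cannot walk atop the rod and that most young adults succeed with practice. An age difference could involve trunk control or coordination as well as grip.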